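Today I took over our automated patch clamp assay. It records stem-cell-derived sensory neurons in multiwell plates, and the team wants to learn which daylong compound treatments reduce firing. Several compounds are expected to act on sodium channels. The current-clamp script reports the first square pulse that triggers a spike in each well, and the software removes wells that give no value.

A robot's pulses can outpace sodium channel inactivation just as a manual rig's can, letting weakened cells pass as normal. I'll program steps plus fixed 1 s ramps of growing amplitude for every well, and tally spikes on steps up to quadruple rheobase. The filter must change too: wells that spike to steps but never to ramps count as nonresponders, censored at my ceiling. I'll rank compounds by ramp threshold and response rate. Since I haven't validated this in these cells, a control plate comes first, to confirm that most fire below that ceiling.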